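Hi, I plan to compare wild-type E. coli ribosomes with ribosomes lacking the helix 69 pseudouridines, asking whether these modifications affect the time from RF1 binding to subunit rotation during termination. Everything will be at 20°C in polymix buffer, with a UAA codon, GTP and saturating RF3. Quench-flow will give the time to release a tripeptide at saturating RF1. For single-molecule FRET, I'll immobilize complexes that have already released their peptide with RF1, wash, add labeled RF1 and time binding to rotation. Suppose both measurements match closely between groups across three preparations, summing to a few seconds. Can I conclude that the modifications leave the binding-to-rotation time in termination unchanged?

The quantity sought is the time from RF1 binding a ribosome that carries peptidyl-tRNA to rotation of that same ribosome. Adding two separate measurements recovers this time only if they cover the whole pathway and the second begins where the first ends.

The shared conditions raise little concern. Temperature, buffer and codon limit the scope of the conclusion but apply equally to both groups. Saturating factors keep association from dominating the rates, and close agreement across three preparations argues against a large difference hidden by preparation variability.

The junction between the assays is harder to defend. Quench-flow reports cleavage of the ester bond, since the quench frees hydrolyzed peptide whether or not it has left the ribosome. The FRET clock starts much later, when fresh RF1 binds a complex that has been immobilized and washed. Any step that occurs only once after hydrolysis, such as peptide departure or relaxation of the newly deacylated tRNA and its surroundings, has by then finished unobserved. Rebinding RF1 also need not pass through the state occupied by a factor that has just catalyzed release.

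A tripeptide may well leave quickly, but neither assay bounds the other rearrangements. Nor does the total of a few seconds, because it contains only the measured steps. A transition taking one second in wild type and ten in the mutant would be complete after minutes of handling, leaving both comparisons identical. Since helix 69 contacts RF1, lies beside the P-site tRNA and forms an intersubunit bridge, this interval is a plausible place for its modifications to act.

The matching results would therefore support unchanged hydrolysis and unchanged rotation after rebinding, but leave a real risk of missing an effect on termination. The FRET experiment should instead start with immobilized complexes still carrying the tripeptide, deliver labeled RF1 with RF3 and GTP, and time the interval from first binding to rotation on each ribosome.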